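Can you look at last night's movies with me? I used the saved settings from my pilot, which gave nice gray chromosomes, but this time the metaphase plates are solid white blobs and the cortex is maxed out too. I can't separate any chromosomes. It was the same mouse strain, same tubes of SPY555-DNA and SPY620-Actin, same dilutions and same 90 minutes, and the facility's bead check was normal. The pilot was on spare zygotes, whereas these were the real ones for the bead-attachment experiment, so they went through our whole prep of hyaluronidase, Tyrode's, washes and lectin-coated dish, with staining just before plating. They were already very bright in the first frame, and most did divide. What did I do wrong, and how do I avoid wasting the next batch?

Most likely the Tyrode's step made the difference. Removing the zona before staining can make zygotes label much more strongly with both probes, even though the dyes are small. Assuming your pilot zygotes kept their zonae, your saved settings suited a dimmer sample, and the stripped ones saturated the detector. If your plating or staining medium lacked BSA, that could add to it by leaving more dye free.

First check the raw pixel values in the plates. If they are below the detector's ceiling (such as 4,095 or 65,535), just reset the display range. If they are clipped, the chromosome detail is gone, although division timing and perhaps bead positions remain usable.

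Before the next batch, put a few spare zygotes through the entire prep and set each channel on those, since the size of the gain is uncertain. Stain some with intact zonae alongside in the same medium, and image both at identical, unsaturated settings to test the explanation. Try the stripped ones at your current concentration, a third and a tenth. Choose the lowest that shows chromosomes clearly, because excess actin probe can stabilize filaments and alter the cortex you are studying. That most divided is encouraging, but compare their timing with unstained controls, including zona-free ones, to separate acid damage from dye or light toxicity.

On the day, check the brightest zygote with the saturation indicator before starting. Lower the laser power or exposure until its peaks reach about a third of the range, since chromosomes brighten as they condense and staining can build overnight. If you have no spares, that check alone should prevent another saturated movie.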